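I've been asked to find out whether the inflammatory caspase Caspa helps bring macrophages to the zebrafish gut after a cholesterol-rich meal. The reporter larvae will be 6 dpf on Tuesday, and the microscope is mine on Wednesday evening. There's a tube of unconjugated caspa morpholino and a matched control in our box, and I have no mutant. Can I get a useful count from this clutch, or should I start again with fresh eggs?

This clutch will do. Injecting fresh eggs would cost me a week, and the oligo would be running out by feeding day anyway. Morpholinos have a reputation for not getting into cells, but in larvae of this age the ordinary kind acts in the gut straight from the water. Soaking in ASC or IL-1β oligos stops myeloid cells from gathering after this sort of meal.

On Tuesday morning I'll put half the siblings in 20 µM caspa morpholino and half in 20 µM control. On Wednesday, 24 hours later, I'll start the 6-hour meal, making up the food suspension so that the oligo stays at 20 µM. I'll keep some of each group unfed for a baseline, then count gut macrophages from coded images.

I expect only partial knockdown, and Caspa isn't among the established targets, so equal counts won't mean it has no role. Protein already made could outlast one day of treatment. If I see no difference, I'll take the next clutch through a 48-hour soak before feeding.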